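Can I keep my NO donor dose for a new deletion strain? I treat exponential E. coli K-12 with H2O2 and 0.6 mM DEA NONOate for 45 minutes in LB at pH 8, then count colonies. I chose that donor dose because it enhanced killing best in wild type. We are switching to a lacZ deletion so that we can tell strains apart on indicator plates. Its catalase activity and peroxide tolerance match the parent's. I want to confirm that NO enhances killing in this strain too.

Yes, keep 0.6 mM. Carrying that dose over becomes misleading when catalase has been deleted. High NO then loses the benefit of inhibiting catalase, and its protective effect can cancel the sensitization that comes from blocking respiration, which saturates at low doses. Your strain has normal catalase activity, so the reason the high dose worked still applies.

Run untreated, donor-only, peroxide-only and combined cultures at your usual concentrations. If the combined surviving fraction is reproducibly below the product of the two single-treatment fractions, you have confirmed sensitization.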